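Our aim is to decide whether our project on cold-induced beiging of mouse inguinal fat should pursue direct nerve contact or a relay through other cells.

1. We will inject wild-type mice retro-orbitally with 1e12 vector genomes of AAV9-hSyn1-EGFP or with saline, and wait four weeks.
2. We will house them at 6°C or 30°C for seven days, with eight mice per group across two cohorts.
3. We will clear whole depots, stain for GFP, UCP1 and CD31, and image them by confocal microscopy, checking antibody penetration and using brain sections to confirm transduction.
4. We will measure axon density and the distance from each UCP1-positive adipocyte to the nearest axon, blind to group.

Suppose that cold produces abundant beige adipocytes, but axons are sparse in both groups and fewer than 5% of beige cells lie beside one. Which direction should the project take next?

The axons counted here are those that make enough GFP to be seen, so I first need to know which neurons those are. The fibres most likely to drive beiging are sympathetic, with cell bodies in the paravertebral ganglia. The AAV9 capsid and synapsin promoter deliver the label, but they also select who gets it. Systemic delivery in an adult may label sensory neurons reasonably well while reaching only some sympathetic neurons, and soluble GFP must then fill very fine terminals far from the cell body. Results differ between labs, though, on how well this vector and promoter label the nerves in fat.

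Do the controls cover that? Green brain sections tell me that the injection worked and the virus was active, but say nothing about the ganglia supplying this depot. Saline animals establish background. The penetration check makes a simple staining failure unlikely, and antibody detection largely removes my worry about clearing quenching GFP. Four weeks should be enough for expression. Blinding and two cohorts protect the comparison, but would faithfully reproduce the same missing fibres.

I also wonder whether the vector or heavy GFP expression could injure the neurons it enters. Abundant beiging, if comparable to that in saline mice, would argue against serious loss of sympathetic function. It also shows that the cold exposure was adequate.

That leaves incomplete labelling as my main concern. Every unseen axon can only lengthen the measured distance to the nearest one, so the error points towards a relay. Sparse fibres at both temperatures are just what I would expect from a weak reporter. Even true separation would not establish an intermediary cell, since noradrenaline released from varicosities can diffuse to adipocytes it does not touch.

I am fairly sure this result could not choose between the two directions, and I would not move the project towards a relay on it. The next step should be to stain depots from both temperatures for tyrosine hydroxylase alongside GFP and UCP1, at a resolution that shows single fibres, and repeat the distance measurement. If many GFP-negative fibres run among the beige cells, direct innervation remains the simpler lead. If sympathetic fibres are still scarce there, a relay becomes worth testing.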